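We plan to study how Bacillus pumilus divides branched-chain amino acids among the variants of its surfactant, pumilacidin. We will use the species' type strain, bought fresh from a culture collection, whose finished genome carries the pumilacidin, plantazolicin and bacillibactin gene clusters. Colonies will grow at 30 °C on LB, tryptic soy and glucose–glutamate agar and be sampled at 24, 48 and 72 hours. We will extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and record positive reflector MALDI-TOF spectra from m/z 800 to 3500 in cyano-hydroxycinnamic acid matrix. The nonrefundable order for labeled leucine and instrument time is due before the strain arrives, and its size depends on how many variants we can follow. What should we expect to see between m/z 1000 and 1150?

A producing strain should give a ladder of pumilacidins separated by 14 Da. The main protonated ions would lie near m/z 1036.7, 1050.7, 1064.7 and 1078.7. Sodium adducts would run from 1036.7 + 22 = 1058.7 to 1078.7 + 22 = 1100.7, and potassium adducts from 1036.7 + 38 = 1074.7 to 1078.7 + 38 = 1116.7. Peaks would not equal variants, since adducts duplicate each species and an extra fatty acid methylene weighs the same as replacing valine with isoleucine.

The method is unlikely to hide such a ladder. These lipopeptides extract adequately in acidified aqueous acetonitrile and ionize readily in this matrix, while three media and three sampling times make a missed production window unlikely.

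The weaker assumption is that this strain behaves like known producers. The only stated evidence is a gene cluster, and type strains are chosen for taxonomy rather than production. A synthetase frameshift, defective phosphopantetheinyl transferase or regulatory lesion could leave the cluster recognizable but silent on every medium. Bacillus subtilis 168, for example, carries the surfactin genes but makes none because sfp is defective. A fresh culture would not cure an inherited fault. Nor would a plantazolicin peak be reassuring, since that ribosomal product needs neither the synthetase nor Sfp.

The ladder is therefore plausible, but a window with no pumilacidin is a substantial risk, and the stated facts cannot confidently separate the two. For purchasing, no variants should yet be counted as assured. Before the deadline, the finished genome should be inspected for intact synthetase, sfp, comP and comA reading frames. Even if these are intact, the order should cover only a minimal pilot, with the rest deferred until an unlabeled spectrum shows what the strain makes.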